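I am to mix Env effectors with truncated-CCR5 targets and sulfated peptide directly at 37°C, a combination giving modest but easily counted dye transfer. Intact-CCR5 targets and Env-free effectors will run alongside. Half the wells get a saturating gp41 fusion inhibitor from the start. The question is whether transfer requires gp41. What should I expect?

Dye leakage could mimic fusion, but the Env-free wells will measure that background.

I notice that two different receptors share one schedule, which can shortchange the one it suits less. Truncated CCR5 seems to engage slowly and only with peptide, so direct coculture can understate rescue. To measure its capacity, I would want peptide present through two hours near 27°C before warming.

But that bias matters only if my answer depends on how high the rescue goes. I am comparing each receptor with itself, with and without inhibitor, and the signal is already countable. More fusion would give the same yes or no.

I'll mix directly at 37°C as planned and image after two hours. If the transfer is Env-driven fusion, the inhibitor should bring both receptors down to the Env-free background.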